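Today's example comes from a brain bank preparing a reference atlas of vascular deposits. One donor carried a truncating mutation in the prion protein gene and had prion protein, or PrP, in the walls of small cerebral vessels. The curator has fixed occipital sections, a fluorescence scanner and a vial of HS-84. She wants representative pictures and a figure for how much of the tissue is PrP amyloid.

First locate the amyloid without relying on HS-84. Use thioflavin S and a PrP antibody whose mid-region epitope is retained in this protein, on adjacent sections, and mark the deposits positive for both. Then follow those vessels into two more sections, stained with HS-84 and for amyloid-β. Include tissue that reliably takes up HS-84, and give the dye slides no formic acid.

Why go to this trouble? Oligothiophenes are selective. In the cerebellum of people with the F198S prion mutation, HS-84 can pass over true PrP cores while lighting adjacent material, probably amyloid-β, even though it labels cortical A117V plaques. A glowing vessel could likewise owe its brightness to another protein. Those observations are few and do not cover these vessels, which is why you check.

Score each deposit apart from its surroundings. If HS-84 reproduces your marked deposits, use it. Otherwise use thioflavin S, excluding neighbouring amyloid-β. Divide confirmed PrP amyloid area by sampled tissue area and multiply by 100. Keep antibody-positive area as a separate figure, because it can include nonamyloid PrP.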